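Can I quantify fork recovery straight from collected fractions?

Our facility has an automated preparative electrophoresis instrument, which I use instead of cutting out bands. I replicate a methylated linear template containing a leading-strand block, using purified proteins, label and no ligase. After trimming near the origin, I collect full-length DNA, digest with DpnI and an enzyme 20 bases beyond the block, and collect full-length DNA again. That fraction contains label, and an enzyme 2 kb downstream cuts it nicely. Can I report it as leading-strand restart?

Not yet. The instrument sorts by mobility, and your fraction may include lagging-strand daughters, some of which tolerate a cut that near the block. They are also duplex 2 kb downstream, so your confirmation would succeed with either kind of molecule.

Add two more unique sites, about 50 and 85 bases beyond the block. Gaps from re-priming can stretch farther still, so restart products can persist where most contaminants get cleaved. Split your first collection three ways and digest with DpnI plus your present enzyme, that enzyme and the middle one, or the full trio. Collect full-length DNA from each and run it on an alkaline gel.

Short Okazaki fragments mean the fraction is still mixed. You need two longer species, one matching the trim-to-block distance and one matching the block-to-end distance minus the gap. Make sure those sizes differ. Stop widening once the fragments clear and both species remain, then check that undamaged and no-firing controls lack both.

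This spacing is a qualitative lead from yeast alone, so trust your own gel. Whatever you recover understates restart, because shorter gaps get cut.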